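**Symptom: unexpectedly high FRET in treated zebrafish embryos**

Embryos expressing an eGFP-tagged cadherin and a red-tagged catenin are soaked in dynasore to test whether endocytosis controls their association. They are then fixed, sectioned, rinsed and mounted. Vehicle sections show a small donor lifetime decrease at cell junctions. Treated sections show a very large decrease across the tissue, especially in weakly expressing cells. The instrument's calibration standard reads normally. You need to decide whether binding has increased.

**Likely cause**

Dynasore gives off its own green and red fluorescence. It can withstand fixation, permeabilisation, borohydride and rinsing, then disperse in the mounting medium. This can cut apparent eGFP lifetime to about a third of normal without any energy transfer. Its persistence in embryo sections is uncertain, so test it directly.

Using treated donor-only embryos as the reference does not solve this. The drug's share of the signal depends on expression and donor quenching, which differ between specimens.

**Diagnosis**

1. Prepare tissue-free slides, non-expressing embryos and donor-only embryos, each with drug and with vehicle. Process them fully and record both channels at your normal settings and delay. In future, do this before the main experiment.
2. Examine unprocessed intensities. Signal outside the tissue, or a shorter lifetime with no acceptor present, points to contamination.
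3. Estimate the drug's photon share, f, as the added counts in non-expressing tissue over total counts in comparable expressing tissue. Expect a mean lifetime near (1 − f)τcell + fτdrug. The drug passes only if the resulting shift is much smaller than the biological change sought.
4. Where polarisation optics are available, excite the donor and measure acceptor anisotropy, r = (Ipar − G·Iperp)/(Ipar + 2G·Iperp). Ipar and Iperp are emission parallel and perpendicular to the excitation, and G corrects detection bias. Genuine FRET reduces r. A shorter lifetime with higher r is probably an artefact. Read the direction only.

**Remedy**

1. Replace a failing drug with genetic inhibition of dynamin or an inhibitor that passes the same blanks.
2. Trust added washes or background-decay fitting only once they recover the vehicle donor-only lifetime. Record FRET as unmeasurable wherever drug emission dominates.
3. Include donor-only material on each slide or plate row, and use its lifetime as τD in E = 1 − τDA/τD, where τDA is the lifetime with acceptor.
4. Confirm that the chosen treatment blocks cadherin uptake before attributing any change to endocytosis.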